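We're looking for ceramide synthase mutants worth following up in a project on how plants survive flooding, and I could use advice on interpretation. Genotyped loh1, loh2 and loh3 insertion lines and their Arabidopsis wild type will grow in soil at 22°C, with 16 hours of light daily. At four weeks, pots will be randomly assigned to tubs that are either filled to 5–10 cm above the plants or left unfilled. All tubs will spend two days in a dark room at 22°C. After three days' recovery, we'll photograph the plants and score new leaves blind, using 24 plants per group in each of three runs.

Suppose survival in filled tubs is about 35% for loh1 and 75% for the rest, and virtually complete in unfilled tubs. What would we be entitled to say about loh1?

It helps to follow a loh1 plant through the treatment. When the lights go out, photosynthesis stops, and it uses up its starch over roughly a night before turning to other reserves. In an unfilled tub it spends the remaining time short of carbon but with plenty of air. Under water it faces the same darkness while gas exchange slows sharply, so oxygen falls, ethylene builds up and its reserves yield much less energy. When you lift it out, it abruptly meets oxygen, light and drying air. Three days later it is no longer hypoxic, but that suits your question, because making new leaves shows whether its growing point survived the whole episode.

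Could a ceramide mutant simply be unable to cope with two dark days? To account for a 40-point survival gap by itself, darkness would have to kill many loh1 plants in the unfilled tubs. They share the same room, temperature and duration, and virtually all survive, so that explanation fails. Carbon starvation might still make submergence harder for loh1 to bear, but that would be part of its sensitivity to dark flooding.

The other thing I'd consider is whether the plant carries a second lesion, since genotyping confirms your insertion without excluding others. That happens often enough in insertion lines to check before assigning the effect to the gene, but it doesn't undermine picking this line in a screen.

If the gap holds across your runs, you can say that the loh1 line tolerates dark submergence and subsequent recovery less well than wild type, at about 35% versus 75% survival, and that darkness alone doesn't explain it. The loh2 and loh3 lines show no such defect under these conditions. I would follow up loh1, first with a second allele or complementation, and then with controlled low-oxygen treatment if you want to know which part of flooding it is sensitive to.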